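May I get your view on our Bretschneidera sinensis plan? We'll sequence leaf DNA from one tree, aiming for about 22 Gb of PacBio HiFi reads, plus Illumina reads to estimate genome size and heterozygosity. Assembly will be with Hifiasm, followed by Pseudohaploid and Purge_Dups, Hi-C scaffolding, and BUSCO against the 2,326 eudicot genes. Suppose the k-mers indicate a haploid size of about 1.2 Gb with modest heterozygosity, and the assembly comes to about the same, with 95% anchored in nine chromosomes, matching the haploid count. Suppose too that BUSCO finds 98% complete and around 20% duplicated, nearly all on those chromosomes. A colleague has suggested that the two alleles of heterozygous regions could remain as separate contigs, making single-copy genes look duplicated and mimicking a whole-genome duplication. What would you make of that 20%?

Retained alleles can inflate BUSCO duplication, so what would that require here? To duplicate a fifth of the genes, you would expect roughly a couple of hundred megabases of extra sequence, much of it on unplaced contigs. Your assembly instead matches the independent k-mer size, has been purged twice, and carries nearly all the duplicates on nine chromosomes. With modest heterozygosity and about 18-fold HiFi coverage, leftover alleles should contribute very little.

I would read the 20% as mostly real gene duplication. It fits retention after an ancient whole-genome duplication, which collinear blocks and a shared synonymous-divergence peak would distinguish from smaller duplications. Those copies belong in your assembly.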